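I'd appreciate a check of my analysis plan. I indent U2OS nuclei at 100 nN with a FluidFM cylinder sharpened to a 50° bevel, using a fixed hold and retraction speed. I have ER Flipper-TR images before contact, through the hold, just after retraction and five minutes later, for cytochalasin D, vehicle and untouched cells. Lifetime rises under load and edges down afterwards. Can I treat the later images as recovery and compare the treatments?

Yes, you can. That reading becomes unsafe when a pyramidal tip is withdrawn from a deep indentation. Its removal appears to stress the cell again, pushing envelope and ER lifetimes above their loaded values, and pyramids can also mask cytoskeletal drug effects. You used a sharpened cylinder, which loads more locally and normally leaves lifetime level or slightly lower after retraction. Your data behave that way, so proceed with the ordinary analysis.

1. Look through the force curves for puncture. Cylinders tend to enter at around 10–50 nN, so you are probably describing recovery after penetration.

2. Draw separate regions for the nuclear envelope, ER and contact site. Expect a strong response near the tip and a more modest one in the ER.

3. Fit the decays by two-exponential reconvolution. Hold the short component fixed within each image, and carry the long component forward.

4. For every cell and region, subtract baseline from the indented lifetime to obtain the response to loading.

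5. Subtract the last lifetime in contact from the first after retraction, and do the same for the five-minute image. Negative values describe movement back toward baseline. Two images after retraction can show how much recovery has occurred, but they will not support a reliable time constant.

6. Compare these changes with those in your untouched cells over the same intervals, so that drift is not counted as recovery.

7. Compare cytochalasin with vehicle, using one value per cell for each measure and region, and keeping track of dish and day. Actin disruption may raise envelope lifetime, and your probe is well suited to detecting that. Evidence for the effect is limited, so let your own vehicle comparison establish whether it occurs and how large it is.

When you write it up, describe the results as lifetime changes consistent with changes in tension, since the dye responds to lipid packing.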